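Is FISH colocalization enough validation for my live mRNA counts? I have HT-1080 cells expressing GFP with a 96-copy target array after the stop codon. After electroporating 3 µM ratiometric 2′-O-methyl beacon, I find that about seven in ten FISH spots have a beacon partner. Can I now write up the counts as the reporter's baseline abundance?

Not yet. Colocalization shows that you detect the RNA present, including any that the probe caused to accumulate. From roughly 1.6 µM upward, these beacons can elevate both transcript and protein by 24 hours in susceptible cells. Earlier effects are uncertain, so check yours.

Load 0.05-5 µM and plot matched/FISH spots at 5 hours. Separately, compare each dose with a no-probe electroporation by RT-qPCR and GFP cytometry, at 24 hours and when you normally image. Recount at the lowest concentration that gives full plateau detection and control-level expression, probably around 0.4-0.8 µM.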